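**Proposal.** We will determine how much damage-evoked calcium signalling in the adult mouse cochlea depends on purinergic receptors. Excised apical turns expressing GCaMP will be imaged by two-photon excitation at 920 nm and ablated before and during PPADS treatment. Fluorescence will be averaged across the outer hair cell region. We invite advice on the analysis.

**Review.** A regional average collects light from everything present, and whatever shares the reporter's channel is counted as reporter. In frozen leaves, emission from one photosystem leaks into the other's band and exaggerates the apparent energy transfer between them. Your second source is the epithelium, so you could overstate both the calcium response and its inhibition.

Even without indicator, this tissue can brighten for roughly a minute after injury, and PPADS reduces that too in young cochleas, though whether it does so in adults is uncertain. Duration and drug sensitivity therefore prove nothing about calcium. Please run identical lesions, imaging and treatment in several indicator-negative littermates. Test the drug within each cochlea at fresh sites, with drug-free pairs for order. Claim an effect on calcium only if the fall in ΔF in expressing cells exceeds that in negative tissue.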